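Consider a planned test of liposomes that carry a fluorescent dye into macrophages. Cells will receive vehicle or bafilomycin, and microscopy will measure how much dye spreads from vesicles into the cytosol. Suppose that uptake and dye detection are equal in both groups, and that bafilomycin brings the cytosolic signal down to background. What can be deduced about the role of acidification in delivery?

Write the signal as S = B + kUf, where B is background, k is detection efficiency, U is uptake and f is the fraction escaping. With k and U equal between groups, subtracting background and dividing gives:

R = (S_drug − B) / (S_vehicle − B) = f_drug / f_vehicle.

An R near 1 has two readings. Either escape needs no acid, or enough acidity survives the drug to support it.

That ambiguity arises in MutuDC dendritic cells, where 0.5 µM bafilomycin leaves slight acidification and saporin escapes, although ammonium chloride abolishes measured escape. The explanation is open and laboratories obtain differing results, so anyone facing unchanged escape should try both drugs and check pH in their own cells.

Here, however, S_drug equals B, so R is about zero. Whatever acidity remains, delivery has stopped, and there is no unchanged response to account for. A second drug is not needed to interpret one.

Calculate R for each replicate, give its uncertainty, and report that bafilomycin blocks delivery, supporting a role for acidification.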